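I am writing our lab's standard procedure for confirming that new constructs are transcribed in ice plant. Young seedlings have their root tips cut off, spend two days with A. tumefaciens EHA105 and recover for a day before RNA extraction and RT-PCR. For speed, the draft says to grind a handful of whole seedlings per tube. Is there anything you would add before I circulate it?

Change the harvest instruction to cotyledons only. They carry most of the transient expression from EHA105, whereas hypocotyls seldom stain for GUS and roots show no staining. Grinding everything probably dilutes your transcript, and sampling near the cut risks a false negative. Keep the cut itself, because it makes more seedlings express.

I would word the procedure this way.

1. Infect three-day-old, tip-trimmed seedlings with bacteria induced in acidic AB-MES containing 200 µM acetosyringone.
2. Include an intron-containing GUS batch, which bacteria cannot turn into a false signal, and stain those seedlings whole.
3. Divide the desired tissue mass by the mass of one cotyledon pair to get the number of seedlings per tube. Do not exceed column capacity.
4. Following recovery, excise, blot and immediately freeze the cotyledons.
5. Include a plant reference transcript, a no-RT reaction and a plasmid control. Consult the stained batch before rejecting any construct.

Support for this pattern is narrow, so have users verify the stained organ whenever the strain, plant or delivery method changes.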